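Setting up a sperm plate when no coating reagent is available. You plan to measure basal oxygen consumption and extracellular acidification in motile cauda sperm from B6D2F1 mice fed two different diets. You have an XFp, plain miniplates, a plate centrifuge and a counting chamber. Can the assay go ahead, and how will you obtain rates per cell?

There is no need to wait for coating reagent. About 8 × 10⁶ unattached sperm per 200 µl give steady rates once two initial cycles are discarded. Oxygen falls markedly during readings but recovers fully between them. This load works, although it is not a known minimum or optimum. Allow two mice per plate.

1. Adjust the sperm to 100 × 10⁶/ml, with any capacitation already complete. Put 80 µl in each of six wells and keep two as blanks.
2. Spin at 1,300 × g for one minute in each orientation, then remove the supernatant.
3. Add 200 µl of modified Tyrode's medium to all wells and resuspend the cells. The medium should contain NaCl in place of HEPES and bicarbonate, at pH 7.4 and 37°C.
4. Equilibrate for 12 minutes. Program two minutes of mixing, one of waiting and three of measurement per cycle.
5. Make the first plate a pilot, with eight untreated cycles followed by rotenone and antimycin A at 1 µM each. Examine raw oxygen as well as the rates.
6. Take the mean of cycles three to six as the baseline.
7. Inspect the undisturbed wells for settled cells. Then mix each well and count a 10 µl sample.
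8. Calculate rate per sperm = measured rate / (sperm per µl × 2 µl).

Do not divide by the whole load, because the measuring chamber holds only 1% of an even suspension. Even dispersion is itself an assumption, and steady rates do not verify it. Sperm collecting under the sensor would inflate the result, and unequal settling could pass for a diet effect.

If oxygen fails to recover completely, longer mixing or fewer cells are the first things to try. If it recovers every cycle, rates are flat from cycle three and the inhibitors reduce oxygen consumption, run the diet comparison in plain plates.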